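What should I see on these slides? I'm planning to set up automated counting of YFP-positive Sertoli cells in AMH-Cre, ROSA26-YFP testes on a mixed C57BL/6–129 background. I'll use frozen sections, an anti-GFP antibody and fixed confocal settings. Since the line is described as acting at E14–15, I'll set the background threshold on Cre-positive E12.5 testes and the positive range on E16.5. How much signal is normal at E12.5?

Best answer: Your blank is a sample assumed to be negative because it predates a published observation. But finding something at one age establishes only that it started at or before that age. If younger material wasn't examined, or was tested with a less sensitive method, the true start can lie days earlier.

So your E12.5 slides may show brightly stained cords. You could mistake that for nonspecific binding and dilute a perfectly good antibody, or set the threshold so high that the software discards real positives at every stage.

Despite the usual E14–15 citation, this line can give YFP staining in essentially all Sertoli cells by E12.5. In a knockout, the target protein can follow by disappearing about a day later. Findings vary among labs, so test it on your own sections. Set the threshold on Cre-negative, reporter-carrying littermates of the same age, and count labeled cells at E12.5, identifying Sertoli cells by GATA4 and position within cords. If nearly all are positive, record "recombined by E12.5". To say when labeling begins, add E11.5 embryos, sexed by PCR because they have no cords yet, and don't assume that they will be negative either.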